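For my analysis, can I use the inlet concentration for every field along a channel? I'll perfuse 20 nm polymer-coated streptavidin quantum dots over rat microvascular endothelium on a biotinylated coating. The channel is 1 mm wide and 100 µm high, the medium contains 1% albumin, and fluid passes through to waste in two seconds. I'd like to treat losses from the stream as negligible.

Neglecting the loss of a big particle can be risky, since size restricts it only if it has to use the gaps that smaller solutes use. These dots seem to go through cell bodies instead, with an apparent permeability near 10⁻⁵ cm/s, about four times that of albumin-sized avidin.

Depletion also takes time, though. The fraction lost is approximately permeability multiplied by transit time, divided by the volume-to-area ratio, here 0.0045 cm. Two seconds gives about half a percent, even at that high rate, and nothing recirculates.

Whichever way the dots leave, the stream is practically unchanged. Use the inlet concentration for all your fields.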